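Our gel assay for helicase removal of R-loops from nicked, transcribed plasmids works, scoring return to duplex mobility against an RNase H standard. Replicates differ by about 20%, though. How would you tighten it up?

I would start with one large batch of R-loop substrate, since variable starting material is the likeliest cause. First, load one finished reaction in three lanes alongside three separate reactions. Scatter among identical lanes implicates the gel, while scatter only between reactions implicates handling. If both are tight, suspect substrate or enzyme batches.

1. Remove free RNA with RNase T1, since it can sequester helicase, then deproteinize, purify, and store single-use aliquots.
2. Dilute the helicase fresh into buffer with 0.1 mg/mL BSA in low-binding tubes, and pipette at least 2 µL.
3. Start prewarmed reactions with ATP at staggered intervals, aiming for 30 to 60% removal.
4. Stop with 0.5% SDS and 20 mM EDTA, then digest with proteinase K for 15 minutes at 37 °C so bound protein cannot shift the DNA.
5. Stain after running, measure the shifted fraction within each lane, and normalize to a no-ATP control on the same gel.

Check the RNase H standard too. On nicked DNA, the displaced strand may fold and fail to reanneal, so hybrid removal need not fully restore mobility. If that endpoint wanders, use untranscribed nicked plasmid as your duplex marker.

Should the scatter persist, label the RNA and measure its loss from the plasmid band directly.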